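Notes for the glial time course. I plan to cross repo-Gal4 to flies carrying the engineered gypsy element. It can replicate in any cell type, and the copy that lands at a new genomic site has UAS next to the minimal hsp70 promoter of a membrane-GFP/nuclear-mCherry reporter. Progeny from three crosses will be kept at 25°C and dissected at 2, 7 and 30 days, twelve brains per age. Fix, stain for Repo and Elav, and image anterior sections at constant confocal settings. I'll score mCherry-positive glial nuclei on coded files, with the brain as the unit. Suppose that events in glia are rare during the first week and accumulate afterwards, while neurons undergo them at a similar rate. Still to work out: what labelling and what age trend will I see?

A minimal hsp70 promoter at a new site could trap a nearby enhancer and fire without Gal4. That needs a favourably placed insertion, so it should affect only a small minority of events, whereas Gal4 can activate most new copies in glia. Any stray neurons will be Elav-positive and excluded, and a trapped copy in a glial cell is still a real event.

I should therefore see overwhelmingly glial labelling, with mCherry in Repo-positive nuclei surrounded by membrane GFP. Counts per brain should be low at 2 and 7 days and clearly higher at 30. Neurons will stay almost entirely dark despite their similar event rate, because they lack Gal4.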